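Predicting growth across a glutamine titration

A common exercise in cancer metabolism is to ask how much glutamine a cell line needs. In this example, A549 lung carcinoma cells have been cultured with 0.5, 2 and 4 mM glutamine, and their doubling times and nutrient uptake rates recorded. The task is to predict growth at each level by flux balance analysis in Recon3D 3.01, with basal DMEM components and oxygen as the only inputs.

Begin by connecting fatty acid synthesis to phospholipid synthesis. As distributed, the model obtains its generic Rtotal chains from a triglyceride sink, which also contributes spurious energy. Once sinks are closed, growth is zero at every glutamine level.

Leave them closed. In the cytosol, reversibly pool one molecule each of stearoyl-CoA, palmitoyl-CoA, oleoyl-CoA and octadecadienoyl-CoA into four of Rtotal-CoA, choosing an octadecadienoyl isomer the model can synthesise. Add Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. Run the titration only after temporary demands show that all four donors and the phospholipids can be made.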